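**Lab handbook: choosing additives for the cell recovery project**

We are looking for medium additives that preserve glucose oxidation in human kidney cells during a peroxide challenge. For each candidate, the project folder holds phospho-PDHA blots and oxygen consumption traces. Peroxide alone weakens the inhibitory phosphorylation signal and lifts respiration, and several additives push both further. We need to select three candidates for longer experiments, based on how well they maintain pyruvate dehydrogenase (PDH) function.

Rank candidates by measured PDH activity. Peroxide most likely suppresses the enzyme through reversible oxidation of three cysteines on DLAT, even when PDHA phosphorylation falls. Glutamine can lift respiration at the same moment, so the existing files could favor additives that protect nothing.

1. Test each additive and vehicle with and without peroxide, at one seeding density and harvest time. Peroxide disappears quickly from cultures, so a crowded dish can imitate protection.

2. Extract mitochondria with phosphatase inhibitors and determine activity per unit protein. Keep reductants out of the preparation, or every candidate may appear to work.

3. Calculate retained activity as the rate with peroxide divided by the rate without it, for the same additive. Shortlist those that beat vehicle without depressing the baseline. This number should drive the decision.

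4. See whether the finalists keep DLAT reduced. Treat with N-ethylmaleimide during lysis, followed by DTT and then PEG-maleimide, with a cleanup between reagents. On a DLAT blot, divide shifted by unshifted intensity within each lane. Count only the bands, up to three, that depend on DTT, using a control that omits it.

5. Run reference treatments to identify the cause. Failure of dichloroacetate to restore activity weighs against phosphorylation. Protection by Trolox points toward oxidation, although it can also decrease phosphorylation. The best reference is a line whose DLAT is replaced by the triple cysteine-to-serine form, which should withstand peroxide. Score it against its own higher baseline.

6. Pulse the finalists with carbon-13 glucose for five to ten minutes. A useful additive should preserve the ratio of labeled citrate to labeled pyruvate.

7. Collect new oxygen traces with and without glutaminase inhibition, so that glutamine use is not scored as recovery.

Other groups have had inconsistent results with this effect. Confirm that peroxide lowers activity in our vehicle cultures before screening the whole set.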